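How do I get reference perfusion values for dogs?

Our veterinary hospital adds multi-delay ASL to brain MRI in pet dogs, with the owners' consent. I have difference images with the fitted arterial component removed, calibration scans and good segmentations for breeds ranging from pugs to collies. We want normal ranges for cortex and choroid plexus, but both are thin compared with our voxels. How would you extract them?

Most people would first unmix gray and white matter alone. However, CSF receives label too, and ignoring it boosts cortex by something like 10% and plexus by 30%. Those are tentative human figures, so try both models in your dogs.

With the plexus classed as gray, fit each 5×5 patch by least squares as a weighted sum of gray, white and CSF fractions. Do this per delay, then feed the gray weights into your kinetic model. Discard the CSF weight, since residual arterial signal prevents it from measuring blood–CSF exchange.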